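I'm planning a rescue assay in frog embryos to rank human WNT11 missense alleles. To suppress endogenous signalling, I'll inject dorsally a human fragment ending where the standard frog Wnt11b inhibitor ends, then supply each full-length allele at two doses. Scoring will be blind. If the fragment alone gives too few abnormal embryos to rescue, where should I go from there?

Start with the assumption that a cut suited to one protein suits its cousin. Truncation creates an end that neither evolved to have, and the two may cope unequally. Your 283-residue fragment accumulates badly, probably because it is short-lived. With so little inhibition to reverse, good and defective alleles could look alike.

Try several lengths. Orthologs needn't share a best endpoint, even if you preserve the conserved cysteine and add nothing foreign. Trimming 12 more residues makes human WNT11 more inhibitory and frog Wnt11b less so.

Put 271, 283 and a neighbour or two into siblings at one mRNA dose, with intact WNT11 and the frog reagent for reference. Blot the human forms through an epitope common to all. Build your assay on one that approaches full-length abundance and increases absent pitx2c. Keep bilateral embryos in their own column, because they point to too much signalling.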